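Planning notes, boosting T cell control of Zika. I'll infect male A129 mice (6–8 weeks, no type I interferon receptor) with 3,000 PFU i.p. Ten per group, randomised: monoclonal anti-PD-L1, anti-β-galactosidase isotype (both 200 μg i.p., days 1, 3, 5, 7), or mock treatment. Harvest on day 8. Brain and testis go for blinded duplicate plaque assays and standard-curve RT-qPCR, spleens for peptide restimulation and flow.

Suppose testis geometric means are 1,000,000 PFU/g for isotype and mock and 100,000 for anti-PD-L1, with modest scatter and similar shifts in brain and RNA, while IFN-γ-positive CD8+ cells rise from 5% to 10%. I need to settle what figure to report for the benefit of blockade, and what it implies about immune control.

I'll report a tenfold reduction in infectious testis virus versus isotype (1 log10, or 90%) at day 8, with a confidence interval from log-transformed titres. Alongside the doubled frequency of IFN-γ-positive CD8+ cells, this supports PD-L1 restraining antiviral T cell control.

Could the antibody inhibit replication directly? It would need to bind the virus or block something the virus requires, but it targets a host ligand with no established role in Zika entry or replication, so that is remote. Isotype matching mock argues against a general IgG effect, and the RNA and brain results corroborate the testis titres. Blockade improves viral control, most plausibly through stronger T cell responses.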